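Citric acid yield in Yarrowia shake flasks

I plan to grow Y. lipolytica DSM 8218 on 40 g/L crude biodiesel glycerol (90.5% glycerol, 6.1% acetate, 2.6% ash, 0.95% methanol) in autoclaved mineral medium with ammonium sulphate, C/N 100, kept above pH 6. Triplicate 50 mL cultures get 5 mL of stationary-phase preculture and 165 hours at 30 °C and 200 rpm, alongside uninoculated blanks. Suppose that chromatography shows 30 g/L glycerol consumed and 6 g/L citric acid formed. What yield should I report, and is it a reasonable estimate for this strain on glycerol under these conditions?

Your calculation credits all the citrate to glycerol, but the feed also supplies about 2.4 g/L acetate, which Yarrowia can use. If all of it is consumed, the substrate total rises from 30 to 32.4 g/L and the yield moves from 0.20 to about 0.185 g/g. That is a modest correction, and much of the acetate probably goes into early growth.

The impurities could also inhibit the yeast relative to pure glycerol. However, roughly 0.4 g/L methanol and 1 g/L ash are small loads, and above pH 6 about 95% or more of the acetate is in its relatively harmless ionised form. Consumption of 30 of the 36 g/L glycerol supplied also argues against serious inhibition.

Your blanks will not account for material in the inoculum, which is diluted about tenfold. A preculture containing 1 g/L citrate would add only about 0.1 g/L, so this matters only if it was already producing heavily. Taking starting concentrations after inoculation covers it.

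Report 0.20 g citric acid per g glycerol consumed, or about 0.096 mol/mol. It is a reasonable estimate for this strain under these conditions. State that the feed was crude glycerol and that including acetate would lower the yield by about 7–8%.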